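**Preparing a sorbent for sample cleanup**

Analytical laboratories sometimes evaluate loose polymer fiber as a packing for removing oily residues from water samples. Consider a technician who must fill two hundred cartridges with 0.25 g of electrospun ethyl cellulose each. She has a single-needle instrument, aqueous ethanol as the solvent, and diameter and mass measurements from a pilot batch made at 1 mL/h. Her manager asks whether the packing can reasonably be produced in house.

A quick extrapolation would wrongly put the job at hundreds of hours, when a few may suffice. A check at 10 mL/h would reinforce the error, because clogging and instability increase there. Ethyl cellulose in aqueous ethanol, however, can regain stability at 100–150 mL/h. The cone draws back into the bore, and a broad, steady jet emerges from the unmodified needle.

Although so much liquid might be expected to arrive as splatter, it forms porous microfibers that lack beads and are more uniform than slowly spun ones. The likely explanation is that solution leaves the tip too quickly to dry there, then precipitates as it loses ethanol in the air.

The working rate is found as follows.

1. Prepare 20% ethyl cellulose (about 10 mPa·s grade) in 8:2 ethanol/water by weight.
2. Mount a 22 G needle 20 cm above a grounded collector, inside a fume hood to remove the considerable ethanol vapor. Use 15 kV, near 25 °C and 40% humidity.
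3. Verify that the pump tolerates the back pressure, since stalling is possible beyond 150 mL/h.
4. Collect for ten minutes each at 1, 10, 30, 60, 100, and 150 mL/h. Neither intermittent jetting midway nor a hidden cone is a reason to stop.
5. Vacuum-dry and weigh each sample. Calculate yield = m/(Q × t × c), where m is dry mass in grams, Q is feed in mL/h, t is time in hours, and c is grams of polymer per milliliter of solution. Allow for losing about a fifth to the walls at the top rate.
6. Assess beads and widths by electron microscopy, exposing interior pores by cutting fibers frozen in liquid nitrogen.
7. Select the highest feed that consistently produces a stable jet and separate, bead-free fibers.

The resulting mats are relatively weak, and the approach cannot supply nanofibers or solid fibers. Because the window derives from one formulation and instrument, any change of grade, solvent, or polymer requires a fresh screen.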